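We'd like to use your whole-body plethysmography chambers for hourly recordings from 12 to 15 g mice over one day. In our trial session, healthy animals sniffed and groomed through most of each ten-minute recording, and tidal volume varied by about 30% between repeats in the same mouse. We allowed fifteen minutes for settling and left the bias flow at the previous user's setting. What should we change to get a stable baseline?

Longer acclimatisation should help most, since sniffing and grooming distort tidal volume.

1. Habituate mice to the chambers for 30 to 60 minutes on two or three preceding days.
2. Allow 45 to 60 minutes for settling on the day, somewhere quiet, dim and consistently warm.
3. Set bias flow to about 0.5 L/min, checking your chamber's recommended range, then check seals and calibrate.
4. Leave mice inside between recordings, with gel water and food, because handling restarts exploration.
5. Analyse only quiet breathing, aiming for 30 to 60 seconds per recording with fixed rejection criteria.

If quiet segments still vary, check for leaks and the temperature and humidity corrections, which affect calculated volume. Run time-matched controls, as breathing follows a daily rhythm.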